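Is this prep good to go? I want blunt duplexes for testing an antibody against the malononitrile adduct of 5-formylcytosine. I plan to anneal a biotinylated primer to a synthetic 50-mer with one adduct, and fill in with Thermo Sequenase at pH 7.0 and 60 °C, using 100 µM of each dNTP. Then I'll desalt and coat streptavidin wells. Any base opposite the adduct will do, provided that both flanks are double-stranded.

Best answer: Not quite. You may not mind which base goes in, but you are relying on every version being finished. When a synthesis can pass through either of two intermediates, and one is sluggish, the feed ratio governs how much half-made material ends up in the preparation.

Under your conditions the polymerase puts both A and G opposite the adduct. Although this base is famous for reading as T, the strands that receive A are the ones prone to pause, and with equal dNTPs they should be a sizeable fraction. Stalled strands still carry biotin and will survive desalting. Your wells would contain some adducts next to single-stranded DNA, and you would credit any binding to recognition of a complete duplex.

Tilt the fill-in towards G by cutting dATP to 37.5 µM and raising dGTP to 150 µM. Use 75 µM each of dCTP and dTTP, and give it two hours. This improves read-through, but isn't known to give complete conversion to duplex, so inspect an aliquot on a denaturing gel before coating. If much stalled strand remains, try a still lower dATP:dGTP ratio, and keep whichever gives the most full-length product without introducing other stops.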